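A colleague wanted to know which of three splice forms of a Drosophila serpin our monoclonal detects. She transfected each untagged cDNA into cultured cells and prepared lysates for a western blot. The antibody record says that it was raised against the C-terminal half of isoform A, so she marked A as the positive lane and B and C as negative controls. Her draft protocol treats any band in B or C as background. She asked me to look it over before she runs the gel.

Align the translated sequence of each construct against the whole C-terminal fragment used for immunization before calling any lane a negative control. "Raised against A" tells us where the antigen came from, but other isoforms may carry the same residues. B could differ from A only in untranslated sequence, and C could keep the beginning of A's tail before diverging. The draft would then discard real recognition as background.

Relabel any construct containing the full fragment as an expected positive. Mark those containing part of it as uncertain, even if most of the serpin domain is shared, because the antibody may bind the part that varies. Use empty vector as the negative control.

For uncertain forms, add a tag where processing will leave it attached, and probe the same membrane with the monoclonal and an anti-tag antibody from another species, in different fluorescence channels. Include the medium, since serpins are often secreted. A tag band without a monoclonal band identifies a missed isoform. Sequence common to the detected forms and absent from the missed ones is the probable binding region, although proof requires deletion or peptide competition.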